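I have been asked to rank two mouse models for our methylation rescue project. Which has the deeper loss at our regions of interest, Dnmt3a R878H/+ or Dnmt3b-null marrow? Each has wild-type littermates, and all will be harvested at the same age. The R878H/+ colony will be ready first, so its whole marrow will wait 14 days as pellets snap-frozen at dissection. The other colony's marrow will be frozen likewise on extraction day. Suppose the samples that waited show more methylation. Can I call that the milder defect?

I should compare each mutant directly with its wild-type littermates and take the difference at face value.

The two-week wait made me think for a moment. Marrow of both genotypes has more methylation at its hypomethylated regions after 14 days of cytokine culture with only an empty vector. That is why cultured rescue experiments need a time-matched vector control. The cause could be sustained DNMT3A expression in culture, or enrichment of already more methylated cells during lineage depletion and growth.

My samples spend those days in the freezer, though, as whole marrow frozen straight from the bone. No enzyme is remethylating them, and no cells are being selected or outgrowing their neighbors. Neither route is open, so the pellets record the marrow as it was in the mouse.

I will extract and bisulfite-sequence everything together, score the same regions in each animal, and subtract each mutant mean from its wild-type mean. If the R878H/+ deficit is smaller, I will report it as the milder model at these regions.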